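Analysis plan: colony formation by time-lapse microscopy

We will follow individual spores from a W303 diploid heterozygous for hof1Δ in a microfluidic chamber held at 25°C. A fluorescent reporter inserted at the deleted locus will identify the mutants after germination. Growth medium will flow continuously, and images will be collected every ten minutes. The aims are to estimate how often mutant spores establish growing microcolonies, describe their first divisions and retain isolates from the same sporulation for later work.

The natural first choice is to perfuse YPD and rely on the low temperature. However, W303 hof1Δ spores are inviable on rich medium at 25°C, whereas most grow on synthetic glucose medium. Using YPD alone would make a conditional failure look absolute.

Our primary condition will therefore be synthetic complete medium from loading onward. It will contain 6.7 g/L yeast nitrogen base with ammonium sulfate, 20 g/L glucose and complete supplements, including uracil, adenine, leucine, histidine and tryptophan.

We will define recovery as mutant microcolonies divided by wild-type microcolonies, expecting roughly one and allowing extra time for slow mutants. Because the evidence on spores comes from plates, we will check this ratio against tetrads dissected onto the same medium with 20 g/L agar. Several typical small segregants from those plates will be propagated only in synthetic medium at 25°C and frozen promptly.

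A parallel YPD chamber will be analysed separately. Permissive conditions can mask defects, so we will call a division phenotype normal only after comparing both media.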